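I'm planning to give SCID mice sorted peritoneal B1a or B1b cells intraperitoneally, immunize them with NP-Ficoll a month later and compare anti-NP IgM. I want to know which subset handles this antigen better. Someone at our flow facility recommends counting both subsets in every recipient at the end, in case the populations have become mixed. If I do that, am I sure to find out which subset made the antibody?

No. Counting will reliably show whether your recipients carry a mixture, but CD5 staining reports a cell's present phenotype and cannot trace its origin. B1a recipients can end up with both subsets in Rag1-deficient transfers, although labs disagree on this, so it is worth checking with your host and antigen.

Keep a few mice in each arm unimmunized. At the final bleed, lavage every peritoneum, gate the B1 cells and divide them by CD5 against an isotype control. Multiply the live cell count by each subset's fraction of live cells, and compare that composition with what you injected.

If each arm has kept its phenotype, compare the anti-NP titers directly. If the B1a arm has mixed, neither matching titers nor a correlation with cell counts identifies the producer. The first thing to try then is a repeat with a few congenically marked B1b cells added to the B1a input, to test whether contaminants outgrow it. Meanwhile, describe the titers as those of mice given B1a or B1b cells.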